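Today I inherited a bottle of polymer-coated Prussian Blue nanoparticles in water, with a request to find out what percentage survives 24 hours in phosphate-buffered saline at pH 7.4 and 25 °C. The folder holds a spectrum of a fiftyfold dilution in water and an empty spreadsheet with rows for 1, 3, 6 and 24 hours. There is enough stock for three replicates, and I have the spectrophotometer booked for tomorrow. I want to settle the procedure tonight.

The spreadsheet is missing its most important row, which is time zero in the saline buffer itself. It is tempting to put the water spectrum there, since the particles are stable in water. But raising the pH to 7.4 pushes the band blueward and lowers it by something like a fifth before I can even close the lid. That is a reversible acid–base response, and I would be booking it as lost material. True breakdown runs over hours, so a prompt buffer reading should miss very little.

Here is my order of work.

1. I will bring the buffer to 25 °C and record a blank without particles.
2. I will mix 60 µL of stock into 2.94 mL of buffer and scan within a minute. Each replicate gets its own scan, which counts as its 100%.
3. I will locate the maximum in buffer, probably at 685–690 nm, and use that wavelength for everything afterward.
4. I will reread several times in the first five minutes. I expect only a gentle decline, but if it is steep I will project back to the instant of mixing for my reference.
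5. At each scheduled time I will measure both absorbance and pH, since a wandering pH would change the signal by itself.
6. After blank subtraction, I will enter percent surviving as 100 × A(t) / A(0), with both values from the same buffered sample.

A tube diluted in water can sit alongside, solely to show whether the particles hold up there. I will also adjust a fresh buffer mixture back to the pH of the stock and correct for the extra volume. Getting the water spectrum back would support a harmless shift, while incomplete recovery would point to some real loss.

I do not know how large the step is with this polymer, so I will measure it. My report will say that absorbance stands in for intact material and cannot show what happened in the bottle before I got it.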